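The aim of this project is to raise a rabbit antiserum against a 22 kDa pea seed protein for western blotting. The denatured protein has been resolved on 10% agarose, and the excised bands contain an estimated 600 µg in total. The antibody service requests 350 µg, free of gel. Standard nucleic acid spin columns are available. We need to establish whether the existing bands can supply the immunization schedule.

Supply will be judged from measured recovery, which must reach about 60%. Little protein in the flow-through will not count as success, because DNA-style extraction appears to lose protein chiefly by failing to elute it.

Preparation will therefore include about 1% fresh DTT before any heating. Adding it solely to the eluent is inadequate. Each gel volume will receive 10 volumes of 7.5 M NaI and 4 of 3.75 M NaCl, yielding 5 M, 1 M and about 0.67% agarose. The pH will be set just beneath 5 to assist this small protein. Once dissolved, samples will be loaded in portions, at no more than 200 µg per column, rinsed with absolute ethanol, and eluted with 0.1% SDS in 20 mM Tris, pH 8.

Because the reductant's effect is imprecisely known, a pilot will process known amounts with and without it. Equal proportions of input, desalted flow-through, rinse and eluate will be quantified by SDS-PAGE against serially diluted input.

Projected supply equals remaining protein multiplied by pilot recovery. Roughly three quarters is a reasonable planning figure. Unaccounted protein will prompt a check of reductant freshness and timing before further bands are committed.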